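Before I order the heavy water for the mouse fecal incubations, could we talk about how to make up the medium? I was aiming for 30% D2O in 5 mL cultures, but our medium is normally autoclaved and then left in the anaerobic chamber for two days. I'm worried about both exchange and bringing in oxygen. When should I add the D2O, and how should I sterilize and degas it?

Add the D2O last, inside the chamber, just before inoculating. Autoclave the medium at double strength and let it reduce for the usual two days. For each culture, combine 2.5 mL of that, 1.5 mL of 99.9% D2O and 1 mL of fecal slurry in reduced water or dilute buffer. Check first that the concentrate doesn't precipitate. If it does, make it at 1.67-fold and use 3 mL with 0.5 mL of slurry.

Keep the D2O out of the autoclave, where it can exchange with steam. Pass it through a 0.2 µm filter into a dry, sterile serum bottle, seal with a butyl stopper, and sparge with filtered, dry nitrogen for 20 to 30 minutes using a vent needle. Store it sealed in the chamber. If you have no gas line, leave a shallow layer loosely capped in the chamber overnight with a stir bar, accepting a little dilution from humidity.

Both worries are manageable. Exchange with medium ingredients barely changes the enrichment, because water supplies nearly all the exchangeable hydrogen. Moist air is the real source of loss, so incubate in stoppered tubes. Your usual reductant, or about 0.5 g/L cysteine hydrochloride, should handle residual oxygen. Make up one uninoculated tube with 1 mg/L resazurin and check that it stays colorless or clears promptly before you add any slurry.

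Run matched cultures with ordinary water treated the same way, plus a killed control in D2O. Although 30% is routine for Raman measurements, it can slow some organisms, and for proteomics it can shift peptide envelopes enough to hurt identification. In that case, include 5% and 10% in a pilot. Freeze some starting supernatant in a tight vial so you can verify enrichment later.

Order 1.5 mL per culture plus about 25% for losses. A 100 g bottle holds roughly 90 mL, enough for about 48 cultures.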